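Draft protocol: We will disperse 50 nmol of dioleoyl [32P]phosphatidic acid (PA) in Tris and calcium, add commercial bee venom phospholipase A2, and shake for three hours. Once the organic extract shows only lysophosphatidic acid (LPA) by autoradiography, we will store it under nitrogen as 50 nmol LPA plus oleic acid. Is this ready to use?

Comments: The draft equates starting material consumed with product made, yet conditions that form a molecule can also dismantle it. Even gentle discharge ionisation breaks up ketones in dry gas, probably through overly energetic proton transfer. Similar attrition during digestion would leave your stock weaker and dirtier than stated.

This enzyme preparation can turn LPA into monoolein, probably via phosphatase contamination. Autoradiography misses it because the label is gone. Add these steps.

1. Pilot several digestion times, measuring aqueous inorganic 32P against an enzyme-free control.
2. Run the extract beside monoolein in hexane/diethyl ether/acetic acid (60:40:1), and stain with primuline.
3. Cut the time or enzyme if monoolein builds up.
4. Assign the stock's concentration by phosphate assay of recovered LPA.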